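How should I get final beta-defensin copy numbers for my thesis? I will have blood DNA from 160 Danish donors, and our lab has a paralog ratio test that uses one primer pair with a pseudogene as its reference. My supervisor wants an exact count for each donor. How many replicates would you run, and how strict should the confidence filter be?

Most people would run triplicates and tighten the filter. That reduces scatter, but it cannot reveal a copy that never amplifies. A variant in a primer site can remove one copy from the signal, so a five-copy donor gives a convincing four every time. With one pseudogene-based beta-defensin test, roughly a tenth of European calls are low, and high counts suffer most.

Put the effort into multiplex ligation-dependent probe amplification (MLPA), which recovers the missing copy:

1. Use 10 probes in the cluster and 25 single-copy reference probes.
2. Split your donors into four batches of 40.
3. Include reference DNAs with 2, 4, 6 and 8 copies in each batch.
4. Cluster the results with a likelihood threshold of 0.6.

Allow for extra cost, time and DNA. Single-marker qPCR is no shortcut, as it can undercount too.

If a donor ends up with only a ratio-test call, write it as "4 detected, 5 not excluded" and do not adjust it upward. Use the MLPA integers for your thesis table.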